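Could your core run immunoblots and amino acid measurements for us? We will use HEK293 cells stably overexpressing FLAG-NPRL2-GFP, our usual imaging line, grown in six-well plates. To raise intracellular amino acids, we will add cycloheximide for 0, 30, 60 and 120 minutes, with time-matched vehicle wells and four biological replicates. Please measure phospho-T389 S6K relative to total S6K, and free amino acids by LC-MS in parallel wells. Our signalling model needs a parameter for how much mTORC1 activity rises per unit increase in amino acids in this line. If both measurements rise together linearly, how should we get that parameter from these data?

The blot reports the relative phosphorylation of S6K, and the LC-MS reports amino acids averaged over whole cells. The model needs something more, namely how much the first changes because of the second. A slope supplies that only if cycloheximide reaches S6K through amino acids alone.

Some possible difficulties are already covered. Time-matched vehicle wells account for the medium ageing, and parallel wells are reasonable for assays needing different extractions. Dividing by total S6K allows for changes in its abundance. Overexpressing NPRL2, part of the GATOR1 complex that inhibits mTORC1, may alter amino acid sensitivity, but you want a parameter for this very line, so that alone is no objection.

The harder step is the drug. Cycloheximide raises amino acids by stopping their use in translation, which also stops the replacement of proteins as they decay. The mTORC1 inhibitor REDD1 turns over within minutes, so its loss could raise S6K phosphorylation well inside your two hours. Tagged NPRL2 might decline too, although its stability here is unknown. Amino acids would then accumulate while the brakes on the pathway weakened, both following time in the drug. That can give an excellent straight line even if amino acids cause little of the response.

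Vehicle wells cannot separate these effects, because they experience neither. Nor would a steady NPRL2 blot clear the other inhibitors. Amino acids need to be varied while translation continues. Their identities matter as well, since a total is dominated by abundant species such as glutamate, whereas mTORC1 responds strongly to particular ones such as leucine.

Do not use the cycloheximide slope as your parameter. I am confident it cannot isolate the amino acid effect, though the size of any bias is unknown. Instead, titrate the medium's amino acid mixture around its normal level in this line, without cycloheximide, and harvest both assays at one fixed time. Fit phospho-S6K over total S6K against measured intracellular leucine, as an index of the mixture, and use the slope at baseline.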